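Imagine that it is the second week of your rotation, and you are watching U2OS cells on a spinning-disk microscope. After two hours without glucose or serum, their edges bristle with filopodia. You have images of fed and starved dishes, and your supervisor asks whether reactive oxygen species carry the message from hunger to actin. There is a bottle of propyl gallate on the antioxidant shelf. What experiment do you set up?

Before you open that bottle, ask what the reagent removes and what it produces. Starved cells probably release superoxide through membrane NADPH oxidases. Superoxide crosses membranes poorly, but propyl gallate can mimic superoxide dismutase and turn it into hydrogen peroxide, which gets inside and signals. At 20 µM, it gives starved U2OS cells even more filopodia. If you were waiting for inhibition, you would throw away a correct hypothesis.

So build your experiment around catalase, which destroys peroxide. Label actin with LifeAct, because overexpressed fascin can inflate counts, and leave out antioxidant antifades, which can dampen the response. Rinse twice, then starve for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. You have removed serum too, so add glucose back to one dish.

Now comes the comparison that matters most. Starve cells with and without 60 µg/mL catalase, using heat-inactivated enzyme as an extra control. Next, turn the question around by keeping cells in complete medium for two hours with and without 0.2 mM H₂O₂. Finally, try propyl gallate on fed cells, starved cells and starved cells with catalase, matching the ethanol throughout.

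Score number and length separately, since one can move alone. For each independent experiment, use mean counts to calculate the fraction inhibited: (starved − starved with catalase) / (starved − fed).

If catalase suppresses the response and peroxide recreates it, you have support for H₂O₂ as the messenger. Catalase stays outside cells, so that points to an extracellular pool. If it also cancels the propyl gallate boost, your case is stronger. If it does nothing, intracellular oxidants remain possible.

Remember that the evidence is narrow and the mechanism inferred. Propyl gallate might also yield peroxide by oxidizing in the medium. Measure the boost yourself, and in another cell line, find a nontoxic, effective peroxide dose and confirm that your catalase blocks it.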